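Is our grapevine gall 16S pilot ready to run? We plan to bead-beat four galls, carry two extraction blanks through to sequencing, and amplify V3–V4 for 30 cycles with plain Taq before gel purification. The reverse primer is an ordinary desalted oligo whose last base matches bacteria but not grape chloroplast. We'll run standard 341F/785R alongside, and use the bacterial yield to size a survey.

Best answer: Reagent contamination is the usual worry, but your sequenced blanks should reveal it.

I paused at the way your selectivity rests on one deliberate error, because anything that corrects errors could erase it. Proofreading polymerases can trim a mismatched 3′ base and bring chloroplast amplification back. Labs report mixed results, so anyone using those enzymes should put a phosphorothioate bond between the primer's last two bases and check suppression.

That trimming needs a 3′ to 5′ exonuclease, however, and plain Taq has none. Your mismatch will stay in place, so run the pilot with the primer you have. Count chloroplast, mitochondrial and bacterial reads separately. If chloroplast nearly vanishes, provisionally expect 30–90% bacterial reads, with the rest mostly mitochondrial.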